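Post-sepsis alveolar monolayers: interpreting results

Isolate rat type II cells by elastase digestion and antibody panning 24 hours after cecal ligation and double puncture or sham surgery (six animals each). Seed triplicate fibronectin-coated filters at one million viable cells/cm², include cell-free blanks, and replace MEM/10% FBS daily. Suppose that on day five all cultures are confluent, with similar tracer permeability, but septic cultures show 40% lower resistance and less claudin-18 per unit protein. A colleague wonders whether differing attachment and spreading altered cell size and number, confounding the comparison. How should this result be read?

Cell size matters to a confluent monolayer because it sets the length of junction available for ions to cross in each square centimetre. That length rises roughly with the square root of cell density. A 40% fall in resistance means about 1.7 times the conductance, so explaining it with unchanged junctions would require nearly three times as many cells on the septic filters. This is implausible when both groups start with the same high density of viable cells and adult type II cells divide little in culture.

The more natural suspicion is that cells from sick animals attach less well. The survivors would then spread further to cover the filter, leaving less junction per unit area and tending to raise resistance. Poor attachment could lower resistance by leaving holes, but these cultures are confluent, and holes would also let more tracer through. Nor does geometry readily explain both findings: the smaller, more numerous cells needed to lower resistance should have, if anything, more junctional protein relative to total protein.

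Differences in attachment and spreading therefore do not account for the result. With triplicates averaged to give six values per group, it should be read as a sepsis-induced weakening of the barrier to small ions that persists through five days of culture, accompanied by reduced claudin-18, while the barrier to the larger tracer is preserved.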